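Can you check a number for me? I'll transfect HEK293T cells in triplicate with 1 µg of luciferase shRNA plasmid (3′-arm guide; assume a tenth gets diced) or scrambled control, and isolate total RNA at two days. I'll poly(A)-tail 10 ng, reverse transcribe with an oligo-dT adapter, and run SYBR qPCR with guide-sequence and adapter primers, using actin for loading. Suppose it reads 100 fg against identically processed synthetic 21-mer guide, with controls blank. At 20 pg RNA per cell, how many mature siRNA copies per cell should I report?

I'd put mature siRNA at roughly 1,800 copies per cell, and only as an estimate resting on your one-tenth assumption. The assay itself gives about 18,000 guide-containing molecules per cell.

Let's see: a 21-mer is about 6,700 g/mol, so 100 fg is 1.5 × 10⁻¹⁷ mol, or nine million molecules. Your 10 ng represents 500 cells, which gives 18,000 each, averaged over transfected and untransfected cells.

But are those all mature? Plasmid shouldn't contribute much, because it lacks the adapter site. Undiced hairpin is the problem. With the guide on the 3′ arm, it ends where the mature guide does, so tailing and reverse transcription give essentially the same amplicon. Neither a melt curve nor your blank controls would reveal that.

If only a tenth is diced, you'd overcount about tenfold, assuming both forms persist and are detected equally well. The hairpin may be copied less efficiently, so that correction is rough. For a measured mature count, gel-purify the 18–25 nucleotide fraction first, or run a small-RNA northern against your standard.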